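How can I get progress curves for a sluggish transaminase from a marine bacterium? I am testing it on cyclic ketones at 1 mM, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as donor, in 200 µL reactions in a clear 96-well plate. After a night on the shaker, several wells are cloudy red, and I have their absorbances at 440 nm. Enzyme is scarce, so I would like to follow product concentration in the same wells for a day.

The cloudiness is the important detail. Your red product is a solid, and an opaque suspension gives only semi-quantitative absorbances. You can make it measurable by collecting it on an adhesive seal, where it forms a transparent layer.

Set up fresh quadruplicates with blanks, seal tightly with optically clear adhesive PCR film, and read a baseline. Shake the plate upside down at 600 rpm, with the liquid touching the adhesive, at 37 °C if your enzyme tolerates it. For each time point, turn it upright and read through the attached film at 440 nm, averaging nine positions per well. Then invert it again. Do not resuspend the solid or change the seal. The film holds your accumulated signal, so replacing it makes later values too low.

Treat 0.1–1.0 mM pyruvate standards identically, letting them react to completion, which takes about 24 hours. Fit a line, then calculate product as (blank-corrected absorbance − intercept) / slope. This holds up to 1.0 mM product. Experience is limited to one film type, so check yours for leaks and linearity.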